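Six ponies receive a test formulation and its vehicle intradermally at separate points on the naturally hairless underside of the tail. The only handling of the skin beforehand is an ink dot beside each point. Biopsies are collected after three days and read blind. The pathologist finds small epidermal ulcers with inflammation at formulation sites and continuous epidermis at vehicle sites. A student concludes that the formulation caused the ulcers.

**1. When might such ulcers have another source?**

They can follow shaving and antiseptic scrubbing, which may leave horse skin microscopically damaged for days, even at healthy-looking control sites.

**2. Does that apply to these ponies?**

It does not. Their skin was naturally bare and was merely marked, so there was no preparation injury. The intact vehicle sites agree with this.

**3. How should the analysis proceed?**

Compare epidermal scores within each pony as usual. Both sites received a needle and vehicle, so the student is right to attribute the excess ulceration to the formulation.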